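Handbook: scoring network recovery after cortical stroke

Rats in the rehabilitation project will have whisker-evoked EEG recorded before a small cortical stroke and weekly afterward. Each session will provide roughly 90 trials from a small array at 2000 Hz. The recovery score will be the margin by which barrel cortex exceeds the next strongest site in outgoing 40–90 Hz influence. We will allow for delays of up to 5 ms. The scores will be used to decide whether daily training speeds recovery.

The usual approach fits one General Linear Kalman Filter to all of a session's trials, and it loses the very margin we want to score. With typical constants at 1000–2000 Hz, joint fitting fails to separate the known driver from the next site in evoked rat EEG. A healthy baseline could therefore look impaired while the model fit looks excellent.

1. Keep the data at 2000 Hz and use ten lags. The order must span the longest expected delay, and 5 ms is ten samples.

2. Set both adaptation constants to 0.02, which suits single-trial fits at this rate. Hold them fixed across weeks so that scores stay comparable.

3. Run the filter on one trial at a time. This step matters most, because separate fits identify the driver and its targets. Merely shortening a joint model or halving its sampling rate won't do so.

4. Compute squared partial directed coherence for every trial, then average across the session, since individual estimates are noisy.

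5. Sum each site's outgoing values at 40–90 Hz. Subtract the largest competing outflow from that of barrel cortex to get the score.

6. Validate on the baseline sessions, where the driver is known. Bootstrap the score across rats and require a 95% interval above zero. If it fails, review preprocessing, order and constants before scoring later weeks. Passing shows that the healthy driver is visible, but doesn't certify every connection after injury.

7. Compare baseline peak latency with known physiology. Single-trial fits adapt slowly, so their peak times are less accurate.

8. If precise latency is also needed, run a separate joint fit after antialiasing and downsampling to 500 Hz, provided the known delays span two or three samples there. Cover those delays with the lags and use constants of 0.02–0.05, because joint fitting times peaks better at that rate.

9. Base the comparison of trained and untrained rats on the scores from step 5.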